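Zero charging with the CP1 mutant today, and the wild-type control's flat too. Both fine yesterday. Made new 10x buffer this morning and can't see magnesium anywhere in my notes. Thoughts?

Missing magnesium is very likely the answer. Amino acid activation needs Mg-ATP, so leaving it out would flatten both enzymes, and the buffer is what changed overnight.

Run wild type in today's buffer with and without 10 mM magnesium chloride, or your usual concentration, keeping it above the ATP concentration. Include yesterday's buffer if any remains. A single ten-minute point will do. If magnesium restores charging, remake the 10x with 100 mM and repeat today's runs. Refold any tRNA that you folded in the faulty buffer, too.

If it stays flat, check the pH of the diluted buffer and whether ATP was also missed, if that normally goes in your 10x. Should yesterday's buffer or a careful remake fail as well, move on to the shared reagents, trying fresh ATP first, then another tRNA aliquot, and counting a spot of the reaction mix to confirm that the label went in.

Your enzyme stocks are very probably fine, but make fresh dilutions for the rerun.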